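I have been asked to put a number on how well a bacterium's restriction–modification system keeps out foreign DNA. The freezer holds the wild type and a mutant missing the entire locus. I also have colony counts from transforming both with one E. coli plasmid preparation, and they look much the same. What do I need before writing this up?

I cannot assume that other barriers cancel. Losing the methyltransferase may unleash a methylation-dependent nuclease, replacing the obstacle that was deleted. I need a mutant lacking only endonuclease activity. Its transformants per microgram divided by the wild type's, using unprotected plasmid, gives my number.

Nobody knows how often such replacement happens, so I will test the existing mutant with plasmid from E. coli, the wild type and itself. A preference for its own plasmid would raise suspicion. Restoring the methyltransferase should then help only the methylated preparations, relative to an empty vector.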